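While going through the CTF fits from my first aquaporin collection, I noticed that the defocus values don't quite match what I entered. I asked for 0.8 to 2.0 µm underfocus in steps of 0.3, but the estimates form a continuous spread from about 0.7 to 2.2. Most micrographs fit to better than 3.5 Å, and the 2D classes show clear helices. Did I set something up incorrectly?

No, that is what a normal collection looks like. The values you enter are targets, and the actual defocus commonly differs by 0.1 to 0.2 µm because autofocus is measured away from the exposure area and the grid is never perfectly flat. With steps of only 0.3 µm, that scatter merges the groups into a continuous spread, which helps fill in the CTF zeros.

Processing uses the fitted values, and your fits and clear helices indicate that those are sound. Discard obvious outliers, such as crystalline ice or fits worse than about 5 to 6 Å, and move on to 3D. Once the map reaches roughly 4 Å, try per-particle defocus refinement. You can use the same collection settings next time.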